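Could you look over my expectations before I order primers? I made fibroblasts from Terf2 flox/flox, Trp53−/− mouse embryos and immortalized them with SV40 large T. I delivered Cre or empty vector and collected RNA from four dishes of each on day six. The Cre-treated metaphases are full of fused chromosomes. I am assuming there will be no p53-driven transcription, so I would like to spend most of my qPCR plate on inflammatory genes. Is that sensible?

The usual approach is to write off p53 in any large T line, and its flaw is that large T only restrains the protein. Where the gene survives, days of telomere uncapping can still induce p53 targets. Your embryos were Trp53−/−, however, so there is no p53 for the damage to activate. Your assumption holds, and you can design the plate as you intended.

1. Give most of the wells to your inflammatory genes, along with at least two reference genes that are stable across both treatments.
2. Include an assay within the floxed region of Terf2 to measure how complete the deletion was at harvest.
3. For each dish, subtract the mean reference Ct from the target Ct to get ΔCt. Subtract the mean empty-vector ΔCt to get ΔΔCt, and report fold change as 2^(−ΔΔCt).
4. Run your statistics on the ΔCt values, treating dishes as replicates.

If you happen to measure Cdkn1a and it rises, read that as p53-independent regulation, which is well established for this gene.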